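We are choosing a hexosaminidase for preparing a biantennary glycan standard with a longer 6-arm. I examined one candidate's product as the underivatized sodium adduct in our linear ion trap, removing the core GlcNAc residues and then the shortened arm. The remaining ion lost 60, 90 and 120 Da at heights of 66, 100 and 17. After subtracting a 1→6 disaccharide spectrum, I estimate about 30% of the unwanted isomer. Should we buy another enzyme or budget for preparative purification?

Spend nothing yet, because the subtraction may have created your impurity. A never-branched 1→6 reference gives those losses at about 5:3.5:1. When the last cleavage takes the 3-arm off the branching mannose, a pure 1→6 ion gives about 4:6:1. Subtracting one pattern from the other leaves roughly 30% of the signal looking like 1→3.

First, divide your 90 Da loss by your 60 Da loss. You get 1.5, just what your route predicts for the desired product. A 1→3 assignment would need the 90 Da loss to be at least five times each of the others.

Next, return to the intact glycan and remove the shortened arm first and the core last. If the ratio drops to about 0.7, these spectra give you no reason to change enzymes. If it stays above roughly 0.9 without fivefold dominance, suspect a real mixture and reconsider purification.

These reference values have a narrow experimental basis, so confirm them with a known glycan on your trap. They cannot exclude a minor isomer, so support any purity claim with chromatography.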